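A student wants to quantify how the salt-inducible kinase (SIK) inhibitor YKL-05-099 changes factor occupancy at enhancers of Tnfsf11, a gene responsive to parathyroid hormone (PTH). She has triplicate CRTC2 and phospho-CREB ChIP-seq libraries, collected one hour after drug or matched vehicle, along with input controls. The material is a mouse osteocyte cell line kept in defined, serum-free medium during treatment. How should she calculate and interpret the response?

Begin with what produces a read. Immunoprecipitation enriches DNA bound by a factor, so the count at an enhancer reflects occupancy, background, and sequencing depth.

Write the normalized signal as S(d, H), where d is drug exposure and H is the upstream hormone level. The measured ratio is then:

R = S(d, H after drug) / S(0, H after vehicle).

This isolates the drug's action on the cells only when the two hormone levels match. In a mouse they may differ, because YKL-05-099 can raise PTH, which drives CREB phosphorylation through protein kinase A. That rise is not found consistently across laboratories, so anyone dosing animals should check with a hormone time course and a structurally unrelated inhibitor.

Here the material is an osteocyte line in defined medium. There are no parathyroid cells to release PTH, so H is the same in both conditions, and the expression reduces to R = S(d) / S(0). The ordinary vehicle comparison is right.

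1. Align and filter all libraries alike, and confirm enrichment over input.
2. Define one set of enhancer intervals, so that every sample is counted over the same DNA.
3. Calculate density as reads in the interval divided by its length in kilobases and by millions of mapped reads.
4. For each factor and enhancer, divide mean treated density by mean vehicle density.
5. Inspect the raw counts, since a denominator near zero inflates R, and test the difference using the replicate counts.
6. Interpret the result from the intracellular pathway. SIKs keep CRTC2 out of the nucleus, so at a responsive enhancer, inhibition should push its ratio above one while phospho-CREB changes little.

She can report these ratios as the cells' own response to the compound at this dose and time.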